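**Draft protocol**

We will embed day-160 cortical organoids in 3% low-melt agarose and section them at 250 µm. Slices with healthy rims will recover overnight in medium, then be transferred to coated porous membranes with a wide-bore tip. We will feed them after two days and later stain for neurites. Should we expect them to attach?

**Comments**

Necrosis is the obvious worry at this age, but you are selecting healthy rims, and those can attach without a centre.

Less obvious is the pause before plating, because the state that cells acquire during preparation can persist into an assay. Merely shaking an Acinetobacter starter culture reduces the biofilm it makes the next day. In organoid slices, days of floating can spoil attachment to glass, which is why slices for glass are cut that day and rested for only 1–3 hours.

Your pause is one night, however, and your surface is a coated porous membrane. That combination has worked, so attachment is a reasonable expectation.

1. Section as drafted, keeping any healthy rings.
2. Allow the overnight recovery.
3. Transfer to the membranes next morning, and feed two days later.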